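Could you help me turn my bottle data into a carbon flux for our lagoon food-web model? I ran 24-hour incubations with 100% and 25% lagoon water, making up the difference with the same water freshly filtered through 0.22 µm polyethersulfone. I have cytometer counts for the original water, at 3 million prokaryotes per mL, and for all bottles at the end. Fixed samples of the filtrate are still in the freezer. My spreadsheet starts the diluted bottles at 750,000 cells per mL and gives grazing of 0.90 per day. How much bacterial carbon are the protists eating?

Converting that rate directly would probably give you a flux about 80% too high. Your spreadsheet assumes empty diluent, whereas coastal filtrate commonly contains about a tenth of the original prokaryotes, roughly 9-15% with your membrane material.

First, rebuild the starting count as N₀ = N × [D + (1 − D) × f]. With whole-water count N = 3 million, whole-water fraction D = 0.25 and passage f = 0.12, it becomes 1.02 million per mL.

Next, recalculate net growth as ln(Nₜ/N₀)/t. The diluted rate drops by 0.31 per day. Grazing is the diluted rate minus the undiluted rate, divided by 0.75, since grazers still scale with D. It becomes about 0.49 per day.

The default f is only a rough guide, so count your frozen filtrate, including dim cells, and divide by the original count to replace it.

Finally, multiply corrected grazing by mean abundance in the undiluted bottles and carbon per cell. Use whole-water cell sizes, because passing cells are smaller and taxonomically different, which also makes the diluted community an imperfect match. Next time, count every bottle at time zero and incubate filtrate alone.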